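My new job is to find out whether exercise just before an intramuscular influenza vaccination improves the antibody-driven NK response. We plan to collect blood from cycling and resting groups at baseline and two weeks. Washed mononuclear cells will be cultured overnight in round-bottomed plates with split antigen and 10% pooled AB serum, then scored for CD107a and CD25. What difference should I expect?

Tracing the proposed effect from person to well, I see that we discard the fraction that would carry it and substitute a standard one. If the substitute is active too, an assay gives healthy signals that say little about what was discarded.

Exercise is supposed to alter the volunteers' antibodies, yet every well gets the pool's anti-influenza IgG, which already supports both markers. I'd expect a slight CD107a rise at most, and flat CD25, in both groups. We could dismiss exercise without having tested its effect on antibody. CD25 won't reveal better T cell help either, since it relies on IgG and type I interferon and not detectably on IL-2.

I'll save the plasma, then, and test each person's pair on the same baseline cells, reading CD107a after six hours with split antigen. Different vaccine types will be analysed apart. A rise is plausible, but other labs' results conflict and include unexplained falls. I'll check our direction, and see whether it holds at 18 hours, before comparing groups.

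For changes in the cells, I'll measure IFN-γ with intact and protein G-depleted portions of a single serum lot. Cytomegalovirus carriers show little boost, so I'll compare cycling with resting within each serostatus, once a pilot confirms that depletion spares IFN-γ.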